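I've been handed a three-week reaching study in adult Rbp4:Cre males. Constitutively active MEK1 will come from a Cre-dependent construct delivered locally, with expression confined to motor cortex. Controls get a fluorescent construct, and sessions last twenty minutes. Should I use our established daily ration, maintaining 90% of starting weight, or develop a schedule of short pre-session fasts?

I'm relying on a marker to choose cells, and markers often turn up outside the tissue that made their name. Anything attached to them then acts in both places. This driver recombines in liver as well as layer V. When the MEK1 allele is inherited, the liver enlarges, and mild rationing can bring illness and death, possibly for that reason. Those animals need 2-4 hour fasts and 5-minute sessions, and their inactivity may be systemic.

But that requires Cre and its target together in the liver. My mice will have the construct only in cortex, so liver Cre has no MEK1 construct to switch on.

A new schedule would cost pilot work and comparability with our other cohorts. I'll use the established ration in both groups, with the usual weighing and welfare checks.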